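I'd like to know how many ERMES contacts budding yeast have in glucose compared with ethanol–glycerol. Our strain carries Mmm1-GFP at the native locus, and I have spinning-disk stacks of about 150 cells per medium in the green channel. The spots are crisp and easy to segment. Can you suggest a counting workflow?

Those stacks give you Mmm1 foci per cell, but counting contacts needs another imaging session. Expect about one cell in four to contain tagged Mmm1 clusters that lie apart from mitochondria and lack partner subunits. Crisp spots and plausible averages will not reveal them.

Make an endogenous C-terminal Mdm34 or Mdm12 fusion and add a red matrix marker. Image entire cells at 0.2–0.3 µm spacing, then count spots that overlap or border mitochondria in single slices. Typical values are five or six in glucose and around nine in ethanol–glycerol.

If retagging is impractical, add the matrix marker to your current strain and apply the same test to every spot, preferably with a second subunit as confirmation. For each medium, state the fraction of spots rejected and the fraction of cells containing them.

The mean may barely move, since one stray per affected cell adds only about 5% in glucose. However, the frequency is poorly established across strains and media, so measure the excess in both conditions before assuming it cancels.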